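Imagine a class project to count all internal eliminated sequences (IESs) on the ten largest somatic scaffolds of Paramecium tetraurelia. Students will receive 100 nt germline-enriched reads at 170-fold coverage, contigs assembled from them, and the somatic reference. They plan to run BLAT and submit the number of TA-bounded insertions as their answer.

**1. Will that number be the full count?**

No. Expect it to fall about 5% short. The omissions include nested IESs, alternative-boundary forms and pairs divided by one or a few retained nucleotides, sometimes inside exons.

**2. How can the same data reveal omitted sites?**

Map the unassembled reads to the reference. Select positions having over 15 alignment ends and under 300-fold coverage, more than 500 bp from either scaffold end. Reserve TA as a quality check, expecting it at about 99% of positions. Removing those already called leaves the read-only sites.

**3. What should the class do with those sites?**

Find the stage at which a few dozen vanish, and process simulated pairs and matched singles alongside them. Try local reassembly for sites the contigs lack. If the trace finds pairs within rejected insertions, test dividing these into two TA-bounded deletions that exactly restore the reference, checking against the controls and spanning reads. Submit the assembly count as a minimum, with the read-only candidates tallied separately.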